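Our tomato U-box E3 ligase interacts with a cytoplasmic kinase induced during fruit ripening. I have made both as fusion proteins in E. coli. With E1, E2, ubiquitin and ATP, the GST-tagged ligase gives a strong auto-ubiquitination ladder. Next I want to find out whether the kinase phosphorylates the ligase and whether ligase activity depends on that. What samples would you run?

The essential samples are the ligase as purified, the ligase after phosphatase, and that treated ligase after kinase. Your strong ladder might already depend on phosphate added inside E. coli, in which case simply adding kinase could miss real regulation. Nobody knows how common this is, and these samples check it directly.

Dialyze into 20 mM MOPS pH 7.5 with 1 mM DTT and save some. Titrate lambda phosphatase in its buffer with 1 mM MnCl₂, for two hours at 30°C, until the phospho-signal levels off. Include a phosphatase-free mock, then repurify on glutathione resin.

Add kinase, or its dead mutant, for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Normalize each phospho-Ser/Thr band to the ligase's GST band, and assay equal ligase amounts. Make sure ubiquitinated kinase is not contributing to the ladder.

Loss and rescue of both readouts suggest activation by phosphorylation. Claiming a strict requirement also takes site mapping and mutagenesis.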